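Boil the beads at the end of a receptor-binding assay, and off comes the growth factor they captured. With one factor, FGF1, much may never have touched a receptor, because it can adhere to the beads for unexplained reasons. Binding looks stronger because supposedly inert equipment has joined the experiment.

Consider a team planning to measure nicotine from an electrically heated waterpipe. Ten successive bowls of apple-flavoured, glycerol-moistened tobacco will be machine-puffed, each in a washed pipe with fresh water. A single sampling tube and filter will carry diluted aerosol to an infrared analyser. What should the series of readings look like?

Here too, a broad surface has ample opportunity to catch a sparse ingredient. The tube and filter replace the beads, but whatever they catch is subtracted from the reading, making the pipe seem milder.

Heated-tobacco sticks suggest a pattern. Their nicotine signal can fade and fall behind the volatile gases with repeated use, probably because deposits increasingly soak it up. The earliest sticks deserve the most trust. Cigarettes may escape this drift, so for waterpipes it remains a suspicion.

The team should start with a clean tube and fresh filter, then chart each bowl's nicotine yield and timing against a gas such as acetaldehyde. If yield sinks or delay lengthens, and cleaning reverses it, they should keep only the initial bowls before that change, and replicate with short runs on clean equipment.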